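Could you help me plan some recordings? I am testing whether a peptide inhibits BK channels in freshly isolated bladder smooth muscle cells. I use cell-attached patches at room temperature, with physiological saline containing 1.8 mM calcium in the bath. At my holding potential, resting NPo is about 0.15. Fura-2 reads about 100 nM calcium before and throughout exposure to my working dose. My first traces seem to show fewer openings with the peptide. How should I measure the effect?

Traces like yours arise as BK channels open in response to voltage and cytosolic calcium, with receptor signaling adjusting that response. When an agonist raises calcium, the resulting activation can hide inhibition, especially if resting openings are rare. In that case, you would first hold calcium high with ionomycin in a calcium-containing bath. Your calcium stays at 100 nM, however, and you have ample activity to inhibit. An ordinary before-and-after comparison is appropriate.

1. Keep your present solutions, temperature and holding potential. Let each seal settle before collecting data.
2. Record a baseline for three to five minutes, extending it until successive segments agree.
3. Apply the peptide at the same flow rate, wait for a steady response, and record for a similar period.
4. Wash it out and look for recovery if the seal lasts.
5. For each period, calculate NPo = Σ(j × t_j)/T, where t_j is the time with j channels open and T is the total time. Fractional inhibition is 1 − NPo(peptide)/NPo(baseline).
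6. Give separate cells vehicle on the same schedule, because rundown also produces fewer openings. Compare the fractional changes between groups, counting each cell once and using cells from several animals.
7. Measure unitary current amplitude throughout. The cell's own membrane potential is unclamped, so a change in amplitude warns that the voltage across the patch may have shifted.
8. If a selective receptor antagonist exists, apply it before the peptide in other cells. Compare each response with that cell's activity in antagonist alone.

Give the vehicle comparison the most attention. If activity falls further with peptide than with vehicle while unitary amplitude stays steady, you can report that the peptide inhibits BK activity under your recording conditions.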